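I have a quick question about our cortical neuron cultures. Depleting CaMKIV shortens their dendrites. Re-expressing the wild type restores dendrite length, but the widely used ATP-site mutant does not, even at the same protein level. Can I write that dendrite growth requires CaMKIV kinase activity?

That remains unresolved, because even an established, well-expressed mutant may have lost its normal shape or partner binding too. Disable the kinase by a different route. Substitute one calmodulin-contact residue in the regulatory region, verify that the protein is inactive, and test it beside your current constructs at matched levels. If it restores dendrites, that argues against a catalytic requirement despite the first mutant's failure, provided careful checks find no residual activity. If both mutants fail, the requirement is more likely, though still unproven.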